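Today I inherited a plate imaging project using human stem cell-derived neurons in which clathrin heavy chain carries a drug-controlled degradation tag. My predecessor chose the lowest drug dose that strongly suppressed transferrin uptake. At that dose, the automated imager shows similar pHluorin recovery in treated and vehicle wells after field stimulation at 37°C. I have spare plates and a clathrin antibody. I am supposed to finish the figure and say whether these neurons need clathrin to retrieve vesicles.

That dose was chosen to stop transferrin uptake, so I cannot assume it is enough to stop retrieval. In mouse neurons, uptake is mostly gone with a quarter of clathrin remaining, but retrieval holds until it drops steeply toward an eighth. Our warm stage is no guarantee of a bypass. We could be sitting between the two thresholds.

What I need most is a measured protein axis. I will vary the dose at a fixed exposure time, spacing doses closely beyond 70% loss and reaching at least 90%. Residual clathrin will be background-subtracted staining divided by that in vehicle wells. In matched wells I will measure uptake and the initial decay slope of (F − baseline)/(peak − baseline), then plot both against that residual.

If retrieval fails, I will test rescue with untagged clathrin, quenching by external acid, and levels of other endocytic proteins. If it holds, I will state only the depletion it tolerated. Other groups' findings are mixed and my cells are human, so I must find the thresholds here for myself.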